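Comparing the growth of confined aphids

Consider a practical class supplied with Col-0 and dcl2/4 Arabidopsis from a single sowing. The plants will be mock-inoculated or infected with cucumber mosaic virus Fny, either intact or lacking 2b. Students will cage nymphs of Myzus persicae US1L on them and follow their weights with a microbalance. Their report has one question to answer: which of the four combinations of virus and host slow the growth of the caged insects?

The measurements an experiment needs depend on the claim it will make. These materials cause trouble when the claim concerns why aphids grow poorly during normal infection. Both viruses reduce growth on dcl2/4, but only the deletion virus produces the feeding deterrence found with intact virus on Col-0. An investigator studying that mechanism must add feeding recordings and a test of recovery on healthy plants.

The class, however, is asked only which combinations slow growth. A nymph that gains less weight has grown more slowly, however much sap it swallowed. The ordinary weighing assay therefore answers the question in full.

First, arrange all six treatments, including the two mocks, in random positions under the same conditions. Verify virus titers so that a failed inoculation is not mistaken for an infection with no effect.

Second, collect one-day-old nymphs, allowing at least 24 per treatment. Weigh each and confine it on its own labeled plant, which makes each aphid an independent replicate.

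Third, leave the nymphs to feed for five days and reweigh them on the same balance. Record dead or missing insects separately.

Fourth, calculate each survivor's rate:

Relative growth rate = (ln final weight − ln initial weight)/days.

The logarithms express gain in proportion to size. A nymph that quadrupled its weight in five days, for example, would have a rate of about 0.28 per day.

Finally, compare each infected group with the mock group of the same genotype, using analysis of variance with planned comparisons. This keeps any effect of the plant mutation itself from being credited to the virus. Give each difference with its confidence interval.

The students should list the combinations with rates reliably below their own mocks as those that slow aphid growth, and complete the report from the weights.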